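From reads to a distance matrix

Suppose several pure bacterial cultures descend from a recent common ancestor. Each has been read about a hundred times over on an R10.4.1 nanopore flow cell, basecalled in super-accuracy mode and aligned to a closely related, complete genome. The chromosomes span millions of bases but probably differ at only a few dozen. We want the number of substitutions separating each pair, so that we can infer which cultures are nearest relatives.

Begin with two isolates separated by D true SNPs. Clair3 assigns genotypes from imperfect reads and occasionally calls a sound SNP heterozygous. Under `--haploid_precise`, that record vanishes. If missing records are read as reference, then, ignoring other errors,

observed distance = D − L + F.

Here L counts true differences whose variant call vanished, and F counts shared variants that vanished in just one isolate. The terms can cancel, so compare actual sites as well as totals.

Recounting reads at reported positions addresses F, since one isolate still supplies the position. It cannot address the part of L lost from every carrier in the collection. Allowing all heterozygous genotypes reduces L but adds a larger number of false calls. The missing positions must therefore come from another caller.

Run BCFtools alongside Clair3, filter each separately, and take the union across callers and isolates. At each position, give each isolate the base that clearly dominates both strands, or otherwise N. Count differences between assigned bases. Masking all repeats would hide further true differences, so keep those mapped uniquely at expected coverage.

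This correction is reasoned rather than benchmarked, and assembly outperforms mapping in some species. Use mapping by default, test both against Illumina, and revisit marginal clusters with polished assemblies.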